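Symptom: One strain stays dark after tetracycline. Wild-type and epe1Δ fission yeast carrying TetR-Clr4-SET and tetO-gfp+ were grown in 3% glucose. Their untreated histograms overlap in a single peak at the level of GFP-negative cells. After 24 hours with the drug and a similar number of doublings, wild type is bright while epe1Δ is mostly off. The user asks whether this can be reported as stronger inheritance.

Yes, it can. Late off fractions mislead when strains begin with unequal silencing, as can happen when git3Δ or low glucose weakens this reporter's repression before release. Here the untreated histograms overlap at background, so that problem is absent, and similar doublings exclude slower division as the explanation. Use the standard analysis. Fix the off gate at the 99th percentile of GFP-negative cells, divide each strain's final off fraction by its initial off fraction, and report the higher retention in epe1Δ as greater persistence of silencing.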